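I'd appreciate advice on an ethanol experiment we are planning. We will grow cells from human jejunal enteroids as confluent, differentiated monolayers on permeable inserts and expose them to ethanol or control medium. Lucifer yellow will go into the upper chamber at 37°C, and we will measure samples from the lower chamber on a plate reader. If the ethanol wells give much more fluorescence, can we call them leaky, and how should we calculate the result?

Yes, you can. Fluorescence becomes misleading with whole, differentiated, basal-out jejunal enteroids in suspension, whose closed lumens accumulate Lucifer yellow behind intact junctions. Labs report different results there, so anyone using that format should check whether their own cultures load and hold dye until EDTA releases it.

Your cells form a sheet between two open chambers. There is no enclosed lumen to trap dye, and you will sample what has crossed the sheet, so the ordinary flux assay applies.

1. Prepare replicate ethanol and control inserts, along with a cell-free insert to show how freely dye crosses the support.
2. Use warm, calcium-containing buffer on both sides, since the junctions depend on calcium. Keep the volumes consistent across inserts.
3. Add the same dye concentration to every upper chamber, following your usual insert protocol, and start with dye-free buffer below.
4. Incubate at 37°C and sample the lower chambers at matching times. Replace the volume you withdraw, and account for the removed dye in your totals.
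5. Subtract the buffer blank and convert fluorescence to concentration with a standard curve made in the same buffer. Multiply by chamber volume to obtain the amount.
6. Plot the cumulative amount against time and take the slope of the linear portion, dQ/dt.
7. Calculate apparent permeability as Papp = (dQ/dt) / (A × C0), where A is membrane area and C0 is the starting upper concentration. With the slope in mol/s, area in cm² and concentration in mol/cm³, the answer is in cm/s.
8. Confirm that control monolayers pass much less dye than the cell-free insert, then compare ethanol with control across independent cultures.

Go ahead with your design, and report a clearly higher Papp in the ethanol group as increased leakage.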